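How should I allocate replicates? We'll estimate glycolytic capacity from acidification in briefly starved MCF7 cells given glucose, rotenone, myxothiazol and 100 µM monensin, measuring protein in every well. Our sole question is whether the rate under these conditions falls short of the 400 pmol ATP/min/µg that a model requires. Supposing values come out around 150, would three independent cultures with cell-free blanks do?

Uneven seeding would be most people's worry, but your protein measurements cover that.

You are assigning an unselective signal to a single process, which inflates the estimate whenever something else contributes. That does happen in this assay: after these drugs, sugar-free cells can show 15–18% of the glucose capacity, from an uncertain source. To mislead you, though, an overestimate must be able to push you across your decision threshold. You are only asking whether the rate is below 400. If a reading of 150 includes a floor, real glycolysis is further below 400 still.

Go ahead with three cultures on separate days, using several glucose wells and your usual blanks. Subtract the blank, divide by buffering power, convert at one ATP per proton and normalise to protein. Average within each culture, then compare the upper confidence limit across cultures with 400.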